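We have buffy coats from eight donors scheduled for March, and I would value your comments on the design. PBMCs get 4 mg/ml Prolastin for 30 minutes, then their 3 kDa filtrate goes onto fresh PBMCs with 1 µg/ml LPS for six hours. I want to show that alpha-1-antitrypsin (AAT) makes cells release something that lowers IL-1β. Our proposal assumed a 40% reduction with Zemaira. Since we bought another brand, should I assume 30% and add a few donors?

Most people would discount the effect like that, but the sensible expectation for Prolastin is roughly zero. Filtrate activity tracks the free thiol on AAT's only cysteine, Cys232. Zemaira is purified with a reducing step and is thiol-rich, whereas Prolastin is thiol-poor. The ranking reverses for ATP-triggered release, so take no reassurance from those assays.

Before March, buffer-exchange a lot of each and measure thiols fluorimetrically. Divide the blank-corrected concentration by the protein concentration, about 77 µM at your dose, to get thiols per molecule. There is no validated cutoff, so compare against a known active lot. If your stock reads low, make thiol-rich material the test arm and Prolastin the comparator.

Next, pilot both within the same donors, keeping the 30-minute incubation serum-free because serum supplies AAT and antioxidants. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates, all of which should be inactive. Calculate donor numbers from secreted IL-1β in that pilot. The evidence is thin enough that a small Prolastin effect remains possible, but I would not spend your buffy coats on that hope.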